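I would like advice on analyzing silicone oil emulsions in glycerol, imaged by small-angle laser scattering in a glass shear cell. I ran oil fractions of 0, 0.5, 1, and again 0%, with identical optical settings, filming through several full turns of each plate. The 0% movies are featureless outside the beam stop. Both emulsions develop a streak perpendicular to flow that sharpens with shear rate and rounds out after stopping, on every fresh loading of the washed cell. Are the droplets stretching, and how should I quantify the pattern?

Yes, stretching along flow is the reasonable reading. A perpendicular streak can mislead when it comes from the glass or optics, in which case it also appears without droplets, sometimes only at certain plate angles. Your oil-free movies cover full turns at the same settings and show nothing. The streak also returns after washing and follows the deformation, so go ahead with the ordinary analysis and keep the streak in it.

1. Locate the beam center and define the flow direction as 0°. Leave out the beam stop, and use frames that are unsaturated in the region of interest.

2. Convert each pixel's distance r from the center, measured on the screen, to θ = arctan(r/L), where L is the sample-to-screen distance. Then calculate q = (4π/λ)sin(θ/2), where λ is the laser wavelength.

3. Choose a q band that clears the beam stop and resolves the streak. Keep it the same for both emulsions and all rates.

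4. Average the steady-state frames at each rate, and plot mean intensity in that band against azimuth around the whole circle.

5. Fit the two peaks with a baseline, recording their positions, heights, and widths. Check that they lie about 180° apart. An elongated object scatters most widely across its short dimension, so peaks near 90° and 270° indicate a long axis along flow.

6. Plot peak width and height against shear rate, using the variation between loadings as your uncertainty. To describe recovery, follow the peak height above baseline after stopping.

7. State the q band and optical settings in the caption, and mention that the oil-free runs were featureless throughout rotation.

Describe the result as micron-scale elongation along flow, consistent with stretched droplets. Peak width alone is not a droplet aspect ratio. If you need that number, fit a scattering model or image the droplets directly.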